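A few micromolar of kinase inhibitor can improve an assay of APC, a protein that promotes ubiquitin tagging of β-catenin. At full kinase activity, the purified reaction tags much of its substrate unaided, and APC seems feeble. Slowing the reaction uncovers its effect.

A similar adjustment helps in studying a kinase that keeps immune proteins off parasite vacuoles. Strong interferon induction can obscure its action, possibly by flooding it with targets. With barely enough interferon, the drop in protein per vacuole becomes measurable.

In both, a system pushed hard stops reporting on one of its parts.

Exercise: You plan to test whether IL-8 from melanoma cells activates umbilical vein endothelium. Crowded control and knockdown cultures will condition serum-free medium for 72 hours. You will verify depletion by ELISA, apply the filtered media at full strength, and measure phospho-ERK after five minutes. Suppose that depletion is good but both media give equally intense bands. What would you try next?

Solution: Equal, intense outputs from one large dose may both be at the limit of the response, where unequal inputs look alike. The medium matches the fully active kinases or the heavy interferon dose, and IL-8 is the part whose influence could be lost. Abandoning it now would risk a false negative.

Glioblastoma medium can mask IL-8 knockdown on brain endothelium, probably through saturation by residual ligand and overlapping factors. For melanoma this is only a suspicion, which a dilution series should settle.

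Weaken the medium itself, since inhibiting the ERK pathway would interfere with your readout. Run control medium neat and at 1:5, 1:20, 1:50 and 1:100, and onward until the bands fade. If it is saturating, the first steps should change little. Then compare control and knockdown at one shared dilution just below the plateau. The glioblastoma starting point of 1:20 is only a guide. If a gap opens, add recombinant IL-8 back to the level in diluted control medium, which should close it.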